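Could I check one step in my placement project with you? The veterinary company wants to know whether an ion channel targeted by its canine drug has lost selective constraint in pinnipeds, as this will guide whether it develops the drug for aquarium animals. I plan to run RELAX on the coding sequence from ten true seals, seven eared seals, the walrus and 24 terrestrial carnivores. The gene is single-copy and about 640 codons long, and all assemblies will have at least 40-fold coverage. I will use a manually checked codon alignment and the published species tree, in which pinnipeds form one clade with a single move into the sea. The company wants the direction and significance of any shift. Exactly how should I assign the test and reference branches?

My first thought is to label every pinniped branch as test and the terrestrial branches as reference, so let me see where that could mislead.

Paralogy is unlikely with a single-copy gene. Sequencing or alignment errors can mimic relaxation, but 40-fold coverage and manual checking make them minor concerns. The single move into the sea means I couldn't show that marine life caused a shift, but the company only asks whether one occurred. The stem branch probably mixes terrestrial and aquatic history, so it fits neither set cleanly.

What I haven't justified is treating pinnipeds as having one selective regime. RELAX fits a single intensity parameter, K, to the whole test set, and a shared origin doesn't guarantee a shared history afterward. True seals, eared seals and the walrus differ considerably in diving and physiology. Relaxation in true seals alone might produce a convincing pooled result that the company then wrongly applies to sea lions, or opposing shifts might cancel. Nothing stated excludes this, and checking takes only two more runs.

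I would therefore label all terminal and internal branches within crown pinnipeds as test, and the terrestrial tips and their wholly terrestrial ancestral branches as reference. I would leave the pinniped stem unclassified. Report K with its likelihood-ratio P value, reading K below one as relaxation and above one as intensification.

As my one precaution, I would plan separate runs for true seals and eared seals, keeping the same reference, leaving the other pinnipeds unclassified and correcting for the two tests. Compare the K estimates and their uncertainty, since a smaller group can lose significance through low power alone. If they clearly disagree, report by family. The walrus's single branch will probably support little on its own.

I'm confident in this assignment, but much less sure of the outcome. I lean toward retained constraint, as is typical of ion channels, though that alone would not show that the drug still binds.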